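A fruit fly sleeps more when certain neurons are switched on, and less afterwards, as though it had slept its fill. But the genetic switch, supposedly confined to the brain, also reaches the nerve cord, which probably causes the later drop. A tool named for one population can report changes in another.

Now try this exercise.

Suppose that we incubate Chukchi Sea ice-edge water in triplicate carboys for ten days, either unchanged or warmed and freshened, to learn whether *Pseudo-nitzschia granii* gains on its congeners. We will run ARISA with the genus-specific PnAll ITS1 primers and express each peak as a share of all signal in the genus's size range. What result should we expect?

The solution starts from the fact that one selective tool decides what belongs in the total. Wherever such a tool meets populations absent from its validation, their responses can be credited to the target.

The primers correspond to the fly's switch, and another diatom to the cord. PnAll is known to amplify *Fragilariopsis oceanica*, common in Arctic water, at 190 bp. It favours cold, salty conditions, so it may decline under treatment. If it supplied half the control signal and then vanished, *P. granii*'s share would double without any gain on its congeners.

In flies the extra cells must be blocked genetically, but here the product can be recognised by length. Calibrate sizes against sequenced products, keep 1 bp resolution, and classify every peak before dividing. Exclude 190 bp, and leave unidentified peaks unassigned, since they may represent other polar genera. Divide *P. granii* (180 bp) by confirmed *Pseudo-nitzschia* signal only, and report the other peaks separately as shares of total signal.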